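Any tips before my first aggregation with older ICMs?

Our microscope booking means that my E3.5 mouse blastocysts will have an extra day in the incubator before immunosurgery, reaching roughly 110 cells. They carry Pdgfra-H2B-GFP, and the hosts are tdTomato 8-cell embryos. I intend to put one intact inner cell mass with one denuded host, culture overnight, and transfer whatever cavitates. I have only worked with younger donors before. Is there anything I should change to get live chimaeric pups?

The usual approach is to let the pair stick however it lands, but that ignores the two different faces your ICMs will now have. If the primitive endoderm (PE) points outward, it stays there instead of being covered by host trophectoderm, which the donor can no longer make. You get blastocysts that can implant but fail before birth, so selecting for cavitation will not protect you.

**Stick the green PE side to the host.** Presenting the epiblast may seem better for mixing, but it leaves the PE exposed.

Put both partners in M2 plus 300 µg/ml phytohaemagglutinin without letting them touch. Watching the GFP, swivel the PE towards the blastomeres, then nudge until they hold. Wash in M2, settle each pair in KSOM under oil, and check that nothing has flipped. Transfer to day-one pseudopregnant oviducts after about 24 hours, rejecting embryos with green cells outside.

The evidence is modest, so keep some for CDX2 staining at 48 hours and look for an unbroken shell around the donor cells. Use the reporter, because orienting by shape alone is untested.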